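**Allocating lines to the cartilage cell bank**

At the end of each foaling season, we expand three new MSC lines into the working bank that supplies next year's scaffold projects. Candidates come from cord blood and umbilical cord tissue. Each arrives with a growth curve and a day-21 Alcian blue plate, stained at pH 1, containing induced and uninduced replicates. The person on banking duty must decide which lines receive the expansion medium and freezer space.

Most people would first pick the fastest growers with the bluest wells. However, growth does not predict cartilage formation, and a poor line can look deep blue from dye inside its cells. Allocate space as follows.

1. Image coded wells at 10× and 20× in brightfield and phase contrast before anyone extracts them, because you need to see the dye against the cell outlines.
2. Log fields as blank, intracellular, extracellular or mixed. Credit only blue that extends outside cells, because cartilage requires deposited matrix.
3. Log clumps without matrix at their edges as unresolved, since stacked blue cells also look dark.
4. Subtract the control percentage of matrix-containing fields from the induced percentage to allow for background. Nominate the lines with the largest consistent gains.
5. When nominees fall within replicate scatter, prefer cord blood, which appears to be the more dependable neonatal source in horses.
6. Release vials only after a 28-day scaffold culture shows safranin O staining and type II collagen, because the plate score has not been validated. Run a rejected line alongside when possible to check the screen itself.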